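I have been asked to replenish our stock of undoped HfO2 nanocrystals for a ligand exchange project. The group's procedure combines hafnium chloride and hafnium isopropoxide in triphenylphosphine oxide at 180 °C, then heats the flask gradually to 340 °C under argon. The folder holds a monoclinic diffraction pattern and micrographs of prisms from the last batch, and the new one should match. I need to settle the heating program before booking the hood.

I remember that heating history matters in trioctylphosphine oxide. There, a ramp gives monoclinic rods, while dropping the premixed solids into solvent already at 340–390 °C gives tetragonal dots. Our solvent, however, is triphenylphosphine oxide. It gives monoclinic prisms by either route, with essentially the same size and shape, so I would gain nothing by opening a very hot flask. I will load the precursors at 180 °C and ramp as written, then compare the diffraction pattern and micrographs with those in the folder.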